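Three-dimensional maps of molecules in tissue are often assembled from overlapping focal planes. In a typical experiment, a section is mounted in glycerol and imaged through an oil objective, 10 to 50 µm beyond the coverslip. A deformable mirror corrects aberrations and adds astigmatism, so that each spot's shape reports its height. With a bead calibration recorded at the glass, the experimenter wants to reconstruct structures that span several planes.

The applied astigmatism must grow with depth. Even in glycerol, higher-order spherical aberration survives correction and rounds the spots, so a fixed setting compresses z. Recalibrating cannot restore the lost sensitivity.

Simulate the point spread function at each depth using your sample and immersion indices. Refocus, and remove only the modes your mirror corrects. Add trial astigmatism amplitudes, fit the spots, and select the amplitude that reproduces the coverslip curve of width difference against z. Apply it after correction, then verify that stage steps, scaled for focal shift, give matching z shifts.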